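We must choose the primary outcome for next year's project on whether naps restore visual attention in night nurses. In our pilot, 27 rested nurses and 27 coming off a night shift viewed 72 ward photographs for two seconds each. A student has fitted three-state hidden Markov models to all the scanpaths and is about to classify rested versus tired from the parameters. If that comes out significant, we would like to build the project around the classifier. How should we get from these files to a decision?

First establish whether the answer survives refitting. These models start from random values, and with brief recordings the seed can move average accuracy by a few percentage points, enough to decide significance for a weak effect. A permutation test on your student's fits holds them fixed, so it cannot warn you that you are planning around a lucky run.

1. Commit to at least ten seeds before seeing results. Refit every scanpath under each, always using three states ordered by the same rule.

2. Reduce the parameters to their first principal component, since each classifier has just 54 scanpaths. Admit further components only through nested cross-validation.

3. Cross-validate each photograph under each seed. Estimate scaling, components and classifier from training nurses only, and never scale the groups separately.

4. Generate 2,000 shuffles of the nurses' labels and repeat step 3, using the same shuffles for all seeds. Accuracy should average about 50%. If it is much higher, look for leakage.

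5. Tabulate every seed's mean accuracy, median accuracy, shuffled accuracy and p-value, without selecting a winner. The median may be steadier, but needs its own permutation distribution because its chance level can exceed 50%.

6. For one overall test, average over photographs and seeds, and do likewise for each shuffle. Then p = (1 + b)/(1 + B), where b of the B shuffled averages reach the observed value. This extension is reasonable but unvalidated, so keep the full table beside it. Add seeds until the between-seed standard deviation divided by √(number of seeds) is small compared with the margin over chance.

7. Analyze fixation counts and durations too. They may detect tiredness when classification does not.

If significance depends on the seed, the classifier result is fragile, and I would not make it your primary outcome. If the seeds agree on a useful margin, it is a computationally stable candidate that still needs confirming in new nurses.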